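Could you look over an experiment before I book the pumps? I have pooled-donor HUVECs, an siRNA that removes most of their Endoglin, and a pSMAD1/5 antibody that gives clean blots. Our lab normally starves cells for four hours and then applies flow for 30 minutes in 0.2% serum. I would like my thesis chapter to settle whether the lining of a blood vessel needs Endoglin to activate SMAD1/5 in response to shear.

Make unstarved cells in 20% serum your main condition, and add a 24-hour harvest. This response depends on BMP9 and BMP10, which serum supplies. When they are scarce, a co-receptor that captures them can look essential.

Estimate ligand as serum fraction multiplied by its concentration in undiluted serum. With circulating BMP9 at roughly 0.5–15 ng/mL, your medium provides 1–30 pg/mL, below the half-maximal point for ALK1 of about 50 pg/mL. At 20% you get 100–3,000 pg/mL.

1. Grow control and knockdown cells to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. Keep this medium throughout, including on static slides. Check whether extra BMP9 still raises the signal, since lots vary.
2. Apply 1 and 30 dyn/cm². Before long high-shear runs, give 2.5 dyn/cm² for an hour, then 5, 10 and 20 for 30 minutes each.
3. Lyse separate slides at 30 minutes and 24 hours.
4. For comparison, starve extra slides for four hours without serum or supplement, then shear for 30 minutes in 0.2% serum. Add BMP9 back to some, because serum changes other things too.
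5. Run parallel long exposures in medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc, which traps BMP9/10.
6. Confirm that 24-hour high-shear controls are aligned, with more KLF2 and less pSMAD1/5 than low-shear controls.
7. Compare knockdown with control within each condition, supporting the blots with ID3 and EDN1 transcripts.

Expect knockdown to blunt the acute response in 0.2% serum, leave it apparently intact in 20%, and raise pSMAD1/5 at both shears after 24 hours in 20%. The trap should remove that excess.

Claim a physiological requirement only if the defect persists in rich medium. These expectations rest on limited HUVEC evidence, so your chapter should say that confirmation in vessels is still needed.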